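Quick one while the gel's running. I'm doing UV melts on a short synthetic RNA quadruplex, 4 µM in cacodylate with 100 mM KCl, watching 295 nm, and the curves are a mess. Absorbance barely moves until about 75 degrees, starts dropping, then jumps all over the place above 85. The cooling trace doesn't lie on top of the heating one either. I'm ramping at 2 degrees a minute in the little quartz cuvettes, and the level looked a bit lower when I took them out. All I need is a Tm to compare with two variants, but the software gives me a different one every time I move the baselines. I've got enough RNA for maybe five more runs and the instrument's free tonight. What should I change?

Drop the KCl to 5 mM. Your quadruplex is probably too stable to finish melting in 100 mM, leaving no upper baseline to fit. Add 95 mM LiCl to maintain ionic strength, and use 10 mM lithium cacodylate if you have it.

The lower level points to evaporation, which, along with bubbles, would explain the jumps. Degas the buffer, overlay with mineral oil and stopper tightly. Slow the ramp to 0.3 degrees a minute too, since 2 is probably causing much of the hysteresis.

Tonight, run just the parent. Hold at 90 degrees for five minutes, cool to 20 and reheat, which takes about eight hours. Include a buffer blank and record 335 nm to subtract drift. You want a Tm around 50 to 65 with ten degrees of baseline on each side. If it's still too high, try 1 mM KCl, and if too low, 20 mM. Then run all three in that buffer, together if you have a cell changer, and spend the remaining RNA on repeats.

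Use the same baseline rules throughout and cross-check against the first derivative. If the traces still don't overlap, folding is slow, possibly because the structure is intermolecular. In that case, anneal all three identically and compare heating midpoints at the same concentration and ramp, reporting them as apparent Tm values.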